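Look at two daily images of a young mouse's cortex, and you might think its synapses were being replaced wholesale. But the fluorescent spots marking them can wander. Every spot that relocates enters your table as both a disappearance and a birth.

Now take a crystallographer, who finds bound compounds by asking where one crystal differs from the average of many. Loose protein loops differ too, and can flood the search with false hits. In both fields, anything that fails to match is counted, so everyday variation becomes a stream of discoveries.

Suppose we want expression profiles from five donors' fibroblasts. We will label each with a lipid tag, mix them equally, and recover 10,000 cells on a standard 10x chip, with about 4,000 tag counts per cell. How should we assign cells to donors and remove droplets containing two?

We are again hunting exceptions in an ordinary crowd, where even occasional mistakes can rival the real cases. Our wandering spot, our loose loop, is a trace of another donor's tag. Count it, and we throw away a perfectly good cell.

You might expect all those reads to protect us. Here is something no analogy could tell you: past an optimal depth, HTODemux and GMM-Demux can label more and more singlets as doublets. The evidence is narrow, and contamination is only the probable explanation.

The crystallographer has to stiffen the protein, but we can change software. Choose demux_tags or deMULTIplex2 above roughly 100 counts per cell, and reserve extra sequencing for sparse or noisy libraries. Our loading predicts 8% doublets, four-fifths between donors, so look for about 6.4% called. Then check the opposite errors. Too few doublets can mean they are slipping through, as can happen with hashSolo or loosened hashedDrops. Too many unassigned cells, a weakness of default hashedDrops, means you are still losing good ones.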